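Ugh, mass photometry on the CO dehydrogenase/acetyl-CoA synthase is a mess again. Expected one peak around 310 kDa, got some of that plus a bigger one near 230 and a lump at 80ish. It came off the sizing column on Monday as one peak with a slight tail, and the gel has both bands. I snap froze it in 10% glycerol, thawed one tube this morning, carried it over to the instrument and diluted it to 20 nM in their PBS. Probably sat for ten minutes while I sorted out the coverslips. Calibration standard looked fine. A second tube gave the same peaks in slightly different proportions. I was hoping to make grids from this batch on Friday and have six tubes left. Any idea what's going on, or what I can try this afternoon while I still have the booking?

My best bet is that the complex is falling apart after dilution. The masses fit loss of one ACS subunit (about 80 kDa), leaving the CODH dimer with the other (230 kDa). Ten minutes at 20 nM could do that to a complex that is intact at grid concentrations. Air exposure or PBS may contribute, with freezing damage next on my list.

This afternoon, use what's left of the thawed tubes, or open just one more. Get the coverslip ready first, dilute into your own filtered, degassed sizing buffer, and record immediately, then from the same dilution at 2, 5 and 10 minutes. A shrinking 310 peak means it is happening after dilution. Compare PBS, and try 10 and 50 nM, since more intact complex at higher concentration points to an equilibrium. To test oxygen, compare with a dilution kept sealed and anoxic for ten minutes.

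If the proportions never change, crosslink a little at about 1 µM with 0.05% glutaraldehyde for 10 minutes in amine-free buffer, quench with Tris, then dilute. Mostly 310 would suggest your stock is fine. Otherwise, suspect freezing or subunit loss already present in Monday's tail.

I'd keep Friday's booking. Pool two or three tubes, run anoxic gel filtration that morning to remove glycerol and fragments, and freeze grids from the front half of the peak at 1 to 3 mg/mL.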